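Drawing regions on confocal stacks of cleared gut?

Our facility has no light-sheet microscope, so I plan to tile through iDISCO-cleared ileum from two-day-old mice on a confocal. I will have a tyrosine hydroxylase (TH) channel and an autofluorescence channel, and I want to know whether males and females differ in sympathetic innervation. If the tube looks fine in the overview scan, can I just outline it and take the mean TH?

A cleared piece of newborn mouse ileum can be missing some of its outer wall, myenteric plexus included, and still look almost normal in micrographs. Also, the axon bundles entering from the mesentery are very bright. Both points come from looking at light-sheet images and reconstructions, and how far either shifts a mean has not been quantified. They are features of the specimen, though, so they go with it onto your confocal. Outlining the tube risks comparing a full wall in one pup with a partial wall plus a nerve bundle in another.

Set your z-range to cover the entire wall thickness. For each stitched stack, render a 3D surface from autofluorescence and rotate it, looking for patches where the submucosal plexus lies uncovered. Since your optics differ, confirm any apparent hole by following the muscle coat through orthogonal slices.

Draw your region only where both plexuses are whole, and cut out the entering bundles, mucosa and luminal material. Divide the TH sum by that region's volume, and use this value for your comparison of the sexes.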